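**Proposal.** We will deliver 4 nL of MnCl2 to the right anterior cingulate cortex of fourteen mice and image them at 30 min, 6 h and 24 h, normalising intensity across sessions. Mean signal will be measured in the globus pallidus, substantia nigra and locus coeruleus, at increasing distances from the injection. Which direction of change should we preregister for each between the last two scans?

**Review.** Drift in scanner gain is the customary objection, and your normalisation deals with it.

More important is that the comparison spans eighteen hours after a short-lived input. Over such a period, a fast response can be largely dismantled. Sooty mangabey blood cells, for instance, release interferon so briefly that trapping it late makes them look unresponsive.

Your counterpart to that burst is the cortical deposit, which is nearly gone by 24 h. If you assume that the farthest target fills last, you will predict a rise where there is a fall, and might read it as failed transport.

Manganese can cover these distances within a few hours, so do not rank by them. Predict that the locus coeruleus will already be enhanced at 6 h and then decline, probably for lack of supply. Predict gains in the pallidus and nigra, a separate observation possibly explained by striatal relays. Test these changes in a mixed model with animal as a random effect.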